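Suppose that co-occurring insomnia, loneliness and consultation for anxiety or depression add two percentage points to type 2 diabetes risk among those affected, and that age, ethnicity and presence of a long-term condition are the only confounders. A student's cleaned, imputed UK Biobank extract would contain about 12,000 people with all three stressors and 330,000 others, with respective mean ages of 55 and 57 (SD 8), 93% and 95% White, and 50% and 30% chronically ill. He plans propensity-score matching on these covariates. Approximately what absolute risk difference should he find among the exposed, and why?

I first check what matching estimates. Finding controls for each exposed person gives the average effect among the exposed, which is the quantity stipulated to be two points. Since the three covariates are the only confounders, my main concern is whether comparable controls exist.

There are about 27 candidates per exposed person. The age gap is only a quarter of a standard deviation, so the distributions overlap extensively. About 6,000 chronically ill exposed people can draw on 99,000 chronically ill controls, and about 840 non-White exposed people on 16,500. Even the non-White, chronically ill group should contain several thousand controls. Nearly exact matching is therefore feasible.

Could leftover imbalance matter? If chronic illness added, say, ten points of risk, a residual one-point imbalance in its prevalence would bias the answer by only 0.1 point, and matching should do at least that well here.

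I'd expect him to find about two percentage points, or 20 extra cases per 1,000 exposed people, because matching removes the stated confounding while retaining virtually all the exposed. Assuming a baseline risk near 5% and one-to-one matching, the 95% sampling margin would be roughly 0.6 points either way.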